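# Fixing cells for mitochondrial single-cell ATAC on DNBelab C4

**Which fixative should I use?**

To recover mitochondrial DNA (mtDNA) and nuclear open chromatin from the same cells on C4, use cold absolute methanol. Formaldehyde fixation from the 10x protocol transfers poorly. In HEK-293T and 3T3-L1 cells, mtDNA makes up roughly 10–20% of fragments with formaldehyde, against 60–70% with methanol. Methanol also improves transcription start site (TSS) enrichment.

The cause isn't established. Formaldehyde crosslinks may obstruct PCR after encapsulation. That could weaken nuclear capture, but would lower the mtDNA share only if it affected mtDNA more. Alternatively, methanol may give the Tn5 transposase better access to mtDNA, in which case reversing crosslinks after tagmentation wouldn't restore the yield.

**How do I prepare the cells?**

Run every spin for 5 minutes at 4°C.

1. Fix in 1 mL of precooled absolute methanol for 10 minutes on ice.
2. Spin at 300 × g, resuspend gently in 1 mL of cold PBS, and spin again.
3. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Omitting the standard nuclei buffer's Tween-20 and digitonin like this works, but isn't proven better.
4. Add 1 mL of wash buffer (the same recipe without NP-40, at pH 7.4). Spin, then wash twice, all at 400 × g.
5. Resuspend in PBS with 1% BSA, count with DAPI, and continue with the DNBelab C Series Single-Cell ATAC Library Prep Set.

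Before aligning reads, mask nuclear copies of mtDNA in the reference.

**Does this apply to other samples and platforms?**

Methanol also works on mouse spleen and marrow, where you can expect about half the fragments to be mitochondrial. Its advantage isn't established in primary cells, over lighter formaldehyde fixation, or on other platforms. On 10x, keep the usual formaldehyde protocol.

**What should I check before scaling up?**

Split a human–mouse mixture between fixatives, matching lysis and shallow sequencing depth. Adopt methanol if unique mtDNA fragments per cell rise, nuclear fragments and TSS enrichment remain adequate, and cross-species mtDNA stays within about 1%. If contamination or nuclear signal worsens, adjust lysis and washes. If both yield little, review mtDNA copy number and permeabilization. Without a pilot, use methanol.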